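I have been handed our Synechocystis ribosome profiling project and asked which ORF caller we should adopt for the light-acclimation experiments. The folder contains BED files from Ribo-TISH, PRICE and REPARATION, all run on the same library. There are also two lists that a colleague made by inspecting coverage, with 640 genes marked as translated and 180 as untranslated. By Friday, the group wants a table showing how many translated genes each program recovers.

I need to settle what "recovers" means, because that could decide the ranking. My first thought was to join the files on stop coordinates. But the last fifteen codons of a gene end at the same stop as the whole gene, and Ribo-TISH and PRICE often report such fragments in bacteria, perhaps partly because triplet periodicity is weak. Counting any overlap would reward the same fragments and can inflate sensitivity about tenfold.

So I will require a single prediction on the same strand to cover 70% of the gene, with the gene also covering 70% of that prediction. Once I have confirmed that the files hold coding-region coordinates, I will run this for each caller:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

The fraction excludes small pieces, `-r` excludes oversized calls, and `-u` stops me from counting a gene twice. Dividing by 640 gives sensitivity.

Then I will rerun it with `-f 0.01` and `-f 0.9` and put all three values in the table. If they stay close, the lengths are probably about right. If they fall sharply, I will open the genes that pass only at 1% in a browser and see whether I have nested fragments or overlapping neighbors.

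We care about protein products, and overlap ignores frame, so I will also require each qualifying pair to share a stop.

The 180 untranslated genes get identical treatment, with specificity being the fraction left unmatched. Otherwise, a program could win by calling everything. Predictions outside both lists stay unscored, since I do not know their status.

I should tell the group that 70% is a convention that tolerates moderate start-site disagreement. Confirming exact starts or real internal ORFs would take something like initiation-site profiling.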